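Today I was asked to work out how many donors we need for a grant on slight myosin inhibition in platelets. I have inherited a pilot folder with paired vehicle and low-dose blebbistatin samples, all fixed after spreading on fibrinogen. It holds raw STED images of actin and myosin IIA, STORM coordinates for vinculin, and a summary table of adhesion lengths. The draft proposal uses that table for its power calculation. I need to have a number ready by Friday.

The dose is low, so adhesion length should barely move, and powering on it would inflate recruitment. I need endpoints that capture loosened packing. I will run DBSCAN on vinculin within adhesions for cluster area and localisations per cluster area, expecting larger, sparser clusters. From STED I will take median myosin IIA cluster intensity and background-subtracted integrated actin intensity divided by bundle width, expecting both to decline. Prior evidence is sparse, so after checking that pairs were stained and imaged identically, I will base the calculation on our own paired donor differences and their spread.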